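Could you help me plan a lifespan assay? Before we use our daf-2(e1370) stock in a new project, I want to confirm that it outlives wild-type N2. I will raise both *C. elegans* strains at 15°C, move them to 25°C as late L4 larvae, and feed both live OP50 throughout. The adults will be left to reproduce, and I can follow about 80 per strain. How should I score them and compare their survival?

Use the ordinary logrank test as your primary comparison.

I would advise differently if you were comparing fertile wild-type worms on OP50 and HB101 or HT115 at this temperature. Those two foods add about 15% to mean lifespan, mainly by reducing deaths before day 10 of adulthood. The curves then converge, so logrank can miss the gain, and the generalized Wilcoxon test is the one to choose in advance.

Your groups eat the same food and differ in daf-2. On OP50, this mutant lives roughly twice as long as wild type, and many mutants remain alive after the last controls have died. Logrank readily detects a gap that large and lasting.

1. Record logrank as the primary test, with a two-sided threshold of 0.05, before setting up plates.
2. Match the strains by developmental stage, since the mutant grows more slowly. Keep your late temperature shift, which avoids dauer arrest.
3. Spread each strain over several coded plates seeded from one OP50 culture, and count age from the start of adulthood.
4. Transfer the adults daily while they lay eggs, and keep watching for late progeny on the mutant plates.
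5. Score both strains on the same days, counting a worm as dead when it no longer responds to gentle touch. Censor lost worms at their last sighting, and apply one written rule for rupture and internal hatching.
6. Continue until all worms are dead or censored, plot the Kaplan-Meier curves, and run the test.
7. Report each strain's Kaplan-Meier mean and age at 75% mortality, with a 95% confidence interval for the difference in means. Repeat with an independently grown cohort.

You need no pilot to choose a test for this comparison. Set up the two strains and analyse them with logrank.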